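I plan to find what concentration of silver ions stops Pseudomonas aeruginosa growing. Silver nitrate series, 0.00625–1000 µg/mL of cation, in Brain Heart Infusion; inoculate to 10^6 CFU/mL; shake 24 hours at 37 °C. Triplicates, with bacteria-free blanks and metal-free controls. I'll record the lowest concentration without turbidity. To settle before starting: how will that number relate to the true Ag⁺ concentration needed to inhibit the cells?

BHI contains about 5 g/L NaCl, or roughly 85 mM chloride. With a silver chloride solubility product near 2 × 10⁻¹⁰, free Ag⁺ cannot exceed a few nanomolar, roughly 0.0002–0.0004 µg/mL. That is below even my lowest nominal dose. Thiols and peptides in the broth will bind silver too, while phosphate matters little beside chloride.

This is a large effect. Growth will probably stop at roughly a few to tens of µg/mL of added silver, nearly all of it complexed or precipitated. Those forms can still supply silver to cells, so the solubility ceiling is not itself the inhibitory threshold. My number will overstate the free Ag⁺ concentration by orders of magnitude, with no simple correction factor. Blanks will reveal cloudiness from precipitate but cannot correct for binding.

I will report the result as the MIC of total added silver in BHI. To approach the ionic requirement, I will repeat the series in a defined medium with minimal chloride and no thiols, measuring free Ag⁺ with an ion-selective electrode where its sensitivity allows.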